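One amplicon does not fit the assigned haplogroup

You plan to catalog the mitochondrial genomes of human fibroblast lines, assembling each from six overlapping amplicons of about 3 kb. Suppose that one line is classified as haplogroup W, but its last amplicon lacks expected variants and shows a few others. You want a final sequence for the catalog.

The usual remedy is to repeat that amplicon and accept recurring variants as private, but this leaves five amplicons untested. Although the outlier is usually at fault, it can be the only one from your cell line, in which case it recurs and W is still wrong. Return to the stock DNA and, with a blank, sequence both the full outlier and a segment elsewhere that carries W markers. If only the outlier changes, replace it. If the W segment is contradicted, resequence the whole genome before cataloging the line.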